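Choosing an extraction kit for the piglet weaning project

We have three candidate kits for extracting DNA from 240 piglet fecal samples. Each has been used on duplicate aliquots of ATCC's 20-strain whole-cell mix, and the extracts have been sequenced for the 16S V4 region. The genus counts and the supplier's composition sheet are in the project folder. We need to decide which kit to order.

1. Before ordering, put Zymo's whole-cell mock through every kit in duplicate. One product alone cannot separate its own quirks from kit errors.
2. Divide observed genus shares by copy-number-adjusted expectations to expose shared distortions. ATCC's mix can give roughly fivefold excess *Bacillus* even with sound kits.
3. If all kits severely distort one mock alike but recover the other, report both and rank only on the recovered one. Otherwise, you may reward an error that cancels the quirk.
4. Try another lot if possible, because evidence across lots is thin.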